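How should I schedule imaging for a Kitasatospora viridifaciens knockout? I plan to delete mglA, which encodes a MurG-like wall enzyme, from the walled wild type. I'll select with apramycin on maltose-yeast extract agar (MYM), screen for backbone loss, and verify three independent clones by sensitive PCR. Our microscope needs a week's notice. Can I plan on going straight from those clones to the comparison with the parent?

Best answer: People will warn that resistant colonies can hide an intact chromosome, but your PCR will catch those. The bigger scheduling question is whether routine plates will deliver a wall mutant at all, since some mutants can't be isolated on a medium that later suits them perfectly. Deleting murG in this species is an example: it takes selection on high-sucrose LPMA before a move to MYM, and nobody knows why.

That problem concerns cells losing MurG and having to depend on its substitute. Yours start as wild type and keep murG, and mglA alone is readily deleted on MYM.

So yes, use MYM for selection, restreaking and comparison. When PCR has confirmed your three clones, plate them beside the parent on the same day, and book the microscope for about seven days later.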